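Any step that digests or washes away unwanted material may take some of your evidence with it, and robust controls can miss the loss.

Protein fractionation shows how. When cells are broken open and their nuclei washed, the weakly attached gene regulator YAP1 escapes. A blot then suggests that little was on the chromosomes. Histones, the usual control proteins, grip DNA tightly and stay put, so the preparation passes inspection.

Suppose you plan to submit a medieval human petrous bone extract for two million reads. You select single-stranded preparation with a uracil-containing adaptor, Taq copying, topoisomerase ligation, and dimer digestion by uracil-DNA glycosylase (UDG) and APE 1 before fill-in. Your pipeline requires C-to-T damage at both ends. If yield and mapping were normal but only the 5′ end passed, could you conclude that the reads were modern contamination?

Your conclusion would rest on something missing after a treatment designed to destroy material, when the treatment itself may be responsible. UDG cannot tell adaptor uracil from the uracil that accumulates with age. That damage is as vulnerable as YAP1, while yield and mapping, like histones, report only on what survives well. You could discard a valuable sample.

With this workflow, digestion can eliminate the 3′ rise even though the strand was copied beforehand. The persistence of the 5′ rise is unexplained. Although YAP1 can be saved by crosslinking, the remedy here is a different adaptor. Ask us to prepare the same extract with an abasic dSpacer replacing the adaptor's uracil, without either enzyme. Send enough for a dilution series, which we run beside a blank because dimers break through more readily at very low input. Judge authenticity from both ends of that library.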